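Buffer assays are supposed to rank calcium sensors for use in cells. Without magnesium, however, variants can look equivalent when they are not, because that ion, plentiful in cytoplasm, lifts their resting fluorescence by different amounts.

Muscle staining can also reassure falsely. Steroid-treated zebrafish larvae may show no torn fibres until they are warmed, probably because they otherwise swim too little. Each assay lacks the condition that brings the effect out.

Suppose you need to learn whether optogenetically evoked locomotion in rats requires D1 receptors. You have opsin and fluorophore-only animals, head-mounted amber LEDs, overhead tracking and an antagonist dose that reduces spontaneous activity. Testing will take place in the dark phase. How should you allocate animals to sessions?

This job also presents a stimulus against two backgrounds, and silence against one guarantees nothing about the other. The antagonist, like magnesium or warmth, might expose something hidden, here a reaction to the LED. Opsin-free mice given the D2 blocker raclopride can move more during illumination, possibly through arousal. In rats on another drug this is only a suspicion, but it would make blockade look incomplete.

Do not extend a drug-free light control to drugged animals.

1. Give both groups vehicle and antagonist, counterbalanced with a washout.
2. Match LED power and off, on, off timing.
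3. Calculate light-on minus baseline distance per minute, and check whether the drug changes this in controls.
4. Report a surviving effect only if drugged opsin rats reliably exceed drugged controls on that measure.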